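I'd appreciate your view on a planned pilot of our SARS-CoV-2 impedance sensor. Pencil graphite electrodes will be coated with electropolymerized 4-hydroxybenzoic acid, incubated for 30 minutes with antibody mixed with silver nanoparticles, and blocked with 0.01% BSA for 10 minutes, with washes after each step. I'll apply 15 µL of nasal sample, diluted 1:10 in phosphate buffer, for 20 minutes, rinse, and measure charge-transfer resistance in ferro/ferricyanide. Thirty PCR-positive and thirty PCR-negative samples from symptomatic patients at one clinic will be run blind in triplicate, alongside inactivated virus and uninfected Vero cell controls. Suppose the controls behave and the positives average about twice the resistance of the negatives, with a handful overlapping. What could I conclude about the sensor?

Charge-transfer resistance rises with almost anything that coats an electrode, so mucin and other nasal proteins deserve a thought. To produce your result, though, they would have to be systematically more abundant in the positives. Your negatives are also nasal samples from symptomatic people at the same clinic, with the same dilution, blocking and rinsing, so both groups bring inflamed secretions. That background should mainly add scatter, and it is an unlikely source of a twofold difference. The virus and Vero controls further support a response to viral material.

You could conclude that the sensor distinguishes PCR-positive from PCR-negative samples in this population, with imperfect separation, which is a successful pilot. Average the triplicates so that you analyse 30 patients per group, plot every value, and report the area under the ROC curve with its confidence interval. Check whether the overlapping positives have high Ct values, as expected for low viral loads. Then choose a cutoff and fix it before estimating sensitivity and specificity in a larger, independent set.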